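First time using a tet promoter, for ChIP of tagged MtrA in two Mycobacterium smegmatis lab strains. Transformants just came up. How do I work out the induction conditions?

Run a small anhydrotetracycline (ATc) titration in both strains, and find the lowest dose giving roughly native MtrA levels and good ChIP enrichment. Overexpression can add binding sites and disturb growth.

- Confirm three colonies per strain by PCR and freeze stocks first.
- Assuming a Tet-on vector, grow in 7H9 with Tween and selection to an OD600 of about 0.3, then split into 0, 2, 5, 10, 25, 50 and 100 ng/ml ATc.
- Sample at 4 hours for an anti-tag western, including an untagged control. Then try 2, 4 and 8 hours at the best dose.
- If you can get an MtrA antibody, compare tagged and native protein. Otherwise, RT-qPCR for total mtrA against the parent is a rough guide.
- Check growth and cell shape, since MtrA affects division and the cell wall.
- Pilot ChIP-qPCR in both strains at your chosen dose and about fourfold higher, using known targets such as the ripA and fbpB promoters plus a negative region.

Match the strains by protein level and growth phase, even if that takes different doses. Phosphorylation can still differ and hide sites in either strain. This varies between regulators, so check your pilot cultures on a Phos-tag western (cold, unboiled extracts plus a heated control). If you're comparing target lists, sequence both doses and compare enrichment site by site alongside phosphorylation, separating promoter from non-promoter peaks.

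If no protein appears, try 200 ng/ml and another clone, then sequence the construct. If uninduced expression is already high, switch to an integrating vector.

ATc is light sensitive, so keep stocks dark at minus 20 and wrap the flasks in foil.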